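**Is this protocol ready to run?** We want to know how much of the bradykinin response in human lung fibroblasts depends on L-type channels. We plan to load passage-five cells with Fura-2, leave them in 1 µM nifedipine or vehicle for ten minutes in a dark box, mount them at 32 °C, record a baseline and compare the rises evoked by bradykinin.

**Best answer:** You are crediting one target with everything a blocker removes. If the blocker touches anything else that feeds the signal, that gets counted too. Amyloid researchers meet this with an inhibitor of protein cluster formation that also neutralises finished clusters, making its pathway seem responsible for products of another.

Your signal is a rise above baseline. Should the drug lift calcium or drain stores inside that box, bradykinin's rise would shrink, suggesting channels that may not exist.

Nifedipine alone can indeed raise calcium in lung fibroblasts at 1 µM, though the evidence is limited. So first apply 50 mM KCl, replacing equimolar NaCl, then bradykinin. If only bradykinin works, an L-type contribution is unlikely. If potassium evokes entry, take fresh coverslips and record two drug-free minutes, then five to ten minutes of nifedipine wash-in, with matched vehicle runs. Add bradykinin only if the trace stays flat. Otherwise, switch to an unrelated blocker, also tested alone.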